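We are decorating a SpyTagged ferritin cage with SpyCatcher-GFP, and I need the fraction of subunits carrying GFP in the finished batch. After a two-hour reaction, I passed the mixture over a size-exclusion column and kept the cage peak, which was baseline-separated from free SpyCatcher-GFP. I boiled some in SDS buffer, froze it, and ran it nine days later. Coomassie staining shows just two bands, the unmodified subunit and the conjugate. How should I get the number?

You can use the gel you have. A delay after boiling matters when a sample still contains both unreacted SpyTag and unreacted SpyCatcher, because coupling may continue in sample buffer and raise the apparent yield. Your column removed the free SpyCatcher-GFP before denaturation, and the absence of its band is consistent with that. The remaining tags had essentially nothing to react with during those nine days.

1. Check that neither band is saturated, using a dilution series if you are unsure of the linear range.
2. Subtract local background and integrate the conjugate band, C, and the unmodified subunit band, U.
3. Divide each intensity by its molecular mass, Mc or Mu, because Coomassie signal roughly follows protein mass. The decorated fraction is (C/Mc)/(C/Mc + U/Mu).
4. Multiply by 24 for the average number of GFP molecules per ferritin cage.

Report this as the occupancy of the purified batch, with the usual caveat that proteins bind dye somewhat differently. The time in the freezer gives you no reason to repeat the reaction.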